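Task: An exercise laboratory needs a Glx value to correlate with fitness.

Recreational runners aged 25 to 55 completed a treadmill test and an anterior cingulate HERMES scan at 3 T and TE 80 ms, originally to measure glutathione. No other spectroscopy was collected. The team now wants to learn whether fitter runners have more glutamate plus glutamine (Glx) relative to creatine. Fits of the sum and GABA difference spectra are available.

Likely mistake: Analysts usually reach for the sum because it uses the whole acquisition without subtraction, but its Glx tends to have the larger coefficient of variation in adults. It can also vary with linewidth, so a link between fitness and scan quality could pass for neurochemistry.

Remedy:

1. Commit to difference-spectrum Glx for an exploratory analysis, and run the sum separately as a sensitivity check.
2. Before opening the treadmill results, compute SD/mean for both and correlate each with linewidth. Laboratories disagree about which performs better, so this local check matters.
3. Look for frequency drift, which affects how much Glx is co-edited.
4. Regress Glx on fitness and linewidth, adding scanner if there were several.
5. Confirm any association using short-TE PRESS in the same location.

Limit: A correlation depends on where each runner stands relative to the others, and neither HERMES measure reliably matches the standings from PRESS. Rescaling cannot fix that, and tissue correction does not dependably help. The steadier estimate is not necessarily accurate.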